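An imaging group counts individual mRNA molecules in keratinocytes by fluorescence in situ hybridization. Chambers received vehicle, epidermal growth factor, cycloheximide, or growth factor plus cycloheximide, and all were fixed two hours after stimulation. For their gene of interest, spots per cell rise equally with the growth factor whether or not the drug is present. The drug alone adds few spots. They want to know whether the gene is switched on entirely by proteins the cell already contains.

Begin with what a spot count represents:

RNA at fixation = starting RNA + RNA made − RNA degraded.

Suppose full induction needs a newly made protein. Cycloheximide then lowers early RNA production. However, it also activates stress kinases and prevents synthesis of feedback repressors, so the remaining production can continue while the normal response levels off. A fast, brief rise and a slow, sustained one can reach the same total. A transcript missing half its induction at one hour may thus look untouched at two. Losing a repressor may matter little without stimulation, so a quiet drug-only chamber cannot exclude this.

The two histories differ early, which dictates the procedure.

1. Fix stimulated cells at 0.5, 1, 2 and 4 h to locate the first rise.
2. At that time and a later one, obtain mean counts for untreated (U), stimulated (S), drug-only (C) and combined (B) chambers. Try 20 μM cycloheximide, added 10 minutes ahead, with matched exposure in C.
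3. Normal induction is S − U, and surviving induction is B − U. Wherever induction is significant, the fraction lost is therefore 1 − (B − U)/(S − U), using unlogged counts.
4. If the drug contributes additively, surviving induction becomes B − C. Calculate 1 − (B − C)/(S − U) too, and flag any change of class.
5. Assign immediate early status if the loss stays below 20% from onset, including negative values. An early loss of 20–80% means probable second phase, whatever happens later. A loss above 80%, with no effect of the drug alone, means clear second phase.

These cutoffs are conventions, and the catch-up mechanism is inferred from limited evidence in another cell type, so plot all four conditions and look for suppression followed by recovery. Partial loss suggests only that full induction needs new protein. For now, the slides support "cycloheximide-resistant at 2 h, class unresolved."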